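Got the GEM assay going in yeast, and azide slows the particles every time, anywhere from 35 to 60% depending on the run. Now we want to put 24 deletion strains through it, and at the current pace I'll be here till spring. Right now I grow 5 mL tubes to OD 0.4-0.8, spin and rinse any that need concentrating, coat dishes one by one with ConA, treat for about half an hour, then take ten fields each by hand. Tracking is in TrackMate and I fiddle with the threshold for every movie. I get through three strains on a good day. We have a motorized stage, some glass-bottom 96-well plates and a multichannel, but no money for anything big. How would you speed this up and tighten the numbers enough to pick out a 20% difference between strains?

Move everything into 96-well format. Grow cells in plates, diluting so they reach OD 0.4 to 0.6 together, and let them settle in wells coated with ConA by multichannel.

Skip the spins and rinses. Rinsing only some cultures could explain much of your spread, because a sugar-free wash can weaken azide's effect, possibly through less cytosolic acidification. It could also make slow growers that need concentrating look like hits. Check whether your weak runs were the rinsed ones.

Run eight strains plus wild type per batch, with paired untreated and azide wells. Stagger additions to match imaging order so each gets exactly 30 minutes, adding azide directly to the same glucose medium at fixed pH and temperature. Automate about five fields per well, with autofocus if available, then batch TrackMate with one threshold.

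Normalize median diffusion to that batch's wild type, and repeat on three or four days with shuffled positions. First run wild type alone across several days, with rinsed wells for comparison: unrinsed scatter of 5 to 7% makes 20% detectable. Retest hits with fresh cultures.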